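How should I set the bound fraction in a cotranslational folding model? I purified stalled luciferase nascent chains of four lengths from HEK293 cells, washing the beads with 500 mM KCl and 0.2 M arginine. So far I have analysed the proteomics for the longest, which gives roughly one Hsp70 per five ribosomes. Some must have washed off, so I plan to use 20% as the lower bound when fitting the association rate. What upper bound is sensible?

Best answer: Your lower bound needs checking first. That wash can strip away the 40S subunit, leaving flexible ribosomal segments that Hsp70 may grip as substrates. The fraction on luciferase in your sample could be zero.

Divide each protein's iBAQ intensity by the large-subunit mean. Luciferase should be near one. Scarce 40S proteins, together with eIF6, which binds free 60S, indicate an exposed interface.

Then analyse your other three lengths. Binding to the chain should generally change as sites emerge and fold away, whereas a flat profile suggests the ribosome or tag.

Most importantly, locate Hsp70 by crosslinking mass spectrometry, searching against luciferase, all ribosomal proteins and co-purifying factors. Look for interface partners such as eL24, and confirm that luciferase crosslinks somewhere, for example to uL29.

If occupancy is flat and contacts are solely ribosomal, leave the number out of your fit as probable background. The mechanism is inferred from limited evidence, and Hsp70 may still bind luciferase in cells, so get your constraint from gentler preparations or in-cell measurements.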